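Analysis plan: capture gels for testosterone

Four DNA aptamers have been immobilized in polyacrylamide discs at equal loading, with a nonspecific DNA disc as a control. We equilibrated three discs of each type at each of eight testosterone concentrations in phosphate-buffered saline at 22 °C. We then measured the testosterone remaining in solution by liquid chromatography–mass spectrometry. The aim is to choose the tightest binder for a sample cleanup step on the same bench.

We will rank the candidates from the existing measurements at 22 °C.

A comparison at one temperature can mislead when the signal comes from an aptamer changing shape, as on a transistor that senses the DNA layer's capacitance. Temperature apparently alters how the strand refolds, so that signal can vanish or reverse while binding continues. Here, mass spectrometry measures the testosterone removed from solution. A captured molecule counts whether or not the DNA moves, so no temperature series is needed to assign polarity.

1. Calculate the amount taken up by each disc as the amount added minus the amount left in solution.
2. Subtract uptake by control discs at the same free concentration, which accounts for adsorption and partitioning into the gel.
3. Fit the specific uptake to B = Bmax·c/(KD + c), where c is the measured free concentration.
4. Inspect the residuals and report both parameters with confidence intervals.

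We will select the lowest KD among discs with adequate capacity. Weak uptake will be read as weak binding under these conditions, which are also the conditions of use.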